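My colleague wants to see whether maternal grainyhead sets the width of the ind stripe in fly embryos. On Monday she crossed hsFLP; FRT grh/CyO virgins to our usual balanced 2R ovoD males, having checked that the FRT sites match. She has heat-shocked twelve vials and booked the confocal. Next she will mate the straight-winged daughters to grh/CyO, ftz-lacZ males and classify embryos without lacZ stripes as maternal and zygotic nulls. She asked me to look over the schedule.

The schedule depends on daughters that will almost certainly never emerge. That ovoD chromosome is lethal in combination with grh alleles. The likely explanation is that the transgene sits in grh, although this is an inference, and extra vials will not rescue the cross.

She should restart with males carrying ubi-GFP on 2R and the same FRT as her allele. After heat-shocking larvae at 37°C for one to two hours on each of two successive days, she should mate the grh/ubi-GFP virgins to males lacking GFP. She must then hand-pick nonfluorescent embryos before fixing, since only homozygous mutant germline clones leave eggs without GFP. These will be scarce, so a pilot collection should precede any confocal booking. Unshocked mothers should lay essentially only green eggs.

Her genotyping also needs revision. Without maternal Grh, ftz-lacZ can go undetected, which could inflate her null class as much as twofold. Half the sorted embryos ought to show stripes. If far fewer do, she should validate a different marker or report the ind phenotypes with zygotic genotype unknown.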